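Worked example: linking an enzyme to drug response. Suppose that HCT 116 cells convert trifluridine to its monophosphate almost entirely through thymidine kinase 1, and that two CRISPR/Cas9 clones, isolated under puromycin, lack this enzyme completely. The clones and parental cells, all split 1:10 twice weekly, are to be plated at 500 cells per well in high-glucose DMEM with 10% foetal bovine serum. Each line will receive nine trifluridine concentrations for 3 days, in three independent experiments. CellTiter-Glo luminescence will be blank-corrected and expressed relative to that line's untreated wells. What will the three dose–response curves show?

Trifluridine must be phosphorylated before it can inhibit thymidylate synthase or enter DNA, and CellTiter-Glo reports the resulting shortfall in viable cells through ATP. Slowly dividing clones could look resistant in a 3-day assay, but all three lines sustain the same 1:10 splits twice weekly, implying roughly one doubling a day. De novo synthesis supplies their thymidylate, and any small growth difference could not rival the loss of drug activation.

The parental curve will therefore fall sigmoidally, with an IC50 roughly in the low micromolar range. Both knock-out curves will lie close together and far to the right, probably by tenfold or more, staying near 100% at doses that strongly inhibit parental cells and declining only at high concentrations, if at all.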